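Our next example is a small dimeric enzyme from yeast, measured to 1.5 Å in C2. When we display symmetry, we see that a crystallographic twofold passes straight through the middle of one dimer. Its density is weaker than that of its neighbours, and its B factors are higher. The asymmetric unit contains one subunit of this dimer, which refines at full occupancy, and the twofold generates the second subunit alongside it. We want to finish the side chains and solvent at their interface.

Ordinarily we would build straight into the map in the measured cell, and that can go wrong when a partly occupied molecule lies on top of its symmetry mate. The map then blends alternatives from different unit cells, and we may give one molecule the other's side chains. That is when it helps to rebuild in a temporary supercell, where the alternatives occupy separate sites.

But look at what we have. The subunit is fully occupied, and its mate lies beside it. Both are present in every cell, because the crystal's twofold is simply the dimer's own axis. No densities are superimposed, and the higher B factors are consistent with the weaker map.

We therefore carry on in the normal way. Fit the subunit in Coot with symmetry atoms displayed, add waters that have sensible hydrogen bonds, and refine against the data as indexed. If a water sits exactly on the axis, treat it as a special position, with occupancy 0.5. Finish by checking clashes across the interface, rotamers, R-free and difference density.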